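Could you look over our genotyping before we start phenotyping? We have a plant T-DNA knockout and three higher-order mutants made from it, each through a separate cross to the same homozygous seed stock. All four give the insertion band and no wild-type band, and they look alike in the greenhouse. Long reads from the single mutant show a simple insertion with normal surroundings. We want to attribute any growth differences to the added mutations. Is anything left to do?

Most people would let the sequenced single mutant vouch for the family. However, your PCR establishes only that the insertion is present and the intact allele is gone. A homozygous stock can hold several versions of the surrounding chromosome, and each cross may have captured a different one without any sign in the greenhouse.

Get long reads from all four lines, using the seed generation you will phenotype, and assemble the locus separately for each. Plot windowed depth divided by the genome-wide median for several hundred kilobases on each side, because a duplication longer than the reads can leave the flanks looking normal. In a diploid, about 1 means no duplication, 1.5 a heterozygous one and 2 a homozygous one. Split reads give its endpoints and orientation.

If a variant appears, screen the lines and original stock by breakpoint PCR, and test whether growth cosegregates with it. Confirm your key comparison with an independent allele of the shared gene. Until a line has been examined, report its flanking structure as undetermined.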